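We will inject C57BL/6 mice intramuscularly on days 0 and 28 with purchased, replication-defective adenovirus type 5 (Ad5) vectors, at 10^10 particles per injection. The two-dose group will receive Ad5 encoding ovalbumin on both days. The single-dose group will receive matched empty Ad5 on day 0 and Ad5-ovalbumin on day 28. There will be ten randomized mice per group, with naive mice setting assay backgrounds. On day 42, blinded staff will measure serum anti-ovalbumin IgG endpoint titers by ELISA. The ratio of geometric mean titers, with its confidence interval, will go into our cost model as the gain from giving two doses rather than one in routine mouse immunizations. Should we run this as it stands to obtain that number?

The required quantity is the titer after two doses divided by the titer after one dose as routinely given. The measured ratio estimates this only if titers are compared fairly and each group represents the schedule being costed.

Randomization, blinding and naive backgrounds support a fair measurement, and the confidence interval will show the precision achieved with ten mice per group. The two-dose group also represents its schedule. Its first injection will induce immunity to Ad5 that may blunt the second, but the same happens in routine use, so that loss belongs in the result.

The single-dose group represents routine use only if the empty vector leaves the later response unchanged. However, "empty" means only that it lacks the transgene. It carries the same capsid, and 10^10 particles given intramuscularly are expected to induce neutralizing antibodies and vector-specific T cells well before day 28, without any need for replication. These mice would therefore meet their only dose of Ad5-ovalbumin already immune to the vector, with reduced transduction and less ovalbumin produced. This usually lowers antibody titers, although results are mixed and some experiments have found increases. A routinely immunized single-dose mouse has no such handicap.

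Equal vector exposure in the two groups does not cancel this effect, because suppression is a real feature of the two-dose schedule and an artifact in the single-dose one. If it lowered the single-dose titer fivefold, for example, a true twofold gain would appear as tenfold. The actual size is unknown, and neither the naive mice nor the confidence interval would reveal it. The empty vector therefore needs to be replaced with buffer.

The remaining choice is when to give the single dose. Keeping it on day 28 would compare a 14-day primary response, probably still rising, with a response that has had 42 days to develop. The cost model asks what is gained by adding a second injection, so both groups should start together and differ only in whether they receive that injection.

The experiment should not be run as it stands, since it is likely to overstate the gain. Give the single-dose group Ad5-ovalbumin on day 0 and formulation buffer on day 28, leave the two-dose group unchanged, and use the day 42 ratio from that comparison in the cost model.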